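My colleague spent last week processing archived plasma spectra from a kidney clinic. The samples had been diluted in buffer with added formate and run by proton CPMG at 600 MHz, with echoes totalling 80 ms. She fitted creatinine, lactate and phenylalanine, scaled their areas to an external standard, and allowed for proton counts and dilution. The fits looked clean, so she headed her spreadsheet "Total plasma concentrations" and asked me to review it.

Scaling areas to a standard is the routine approach, but it counts only the signal that survives the echo train. Protein binding commonly removes anything up to about a third for these compounds, however clean the fits look.

Her fits already hold the remedy, because rapidly reversible binding widens a line as it shrinks the area. I asked her to export full widths at half height and to run protein-free standards now, keeping buffer, temperature and apodization the same. With all widths in Hz, she should calculate:

Shim = plasma formate width − standard formate width.

Excess = plasma metabolite width − standard metabolite width − Shim.

Total = her concentration × (0.567 × Excess + 0.9984).

Each metabolite in each patient should get its own factor, since binding varies between people. The widths deserve careful inspection, as an error of 0.1 Hz moves the factor by about 0.06. She should add no T₂ correction, test the empirical formula on certified plasma, and relabel the results as linewidth-corrected estimates of total concentration.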